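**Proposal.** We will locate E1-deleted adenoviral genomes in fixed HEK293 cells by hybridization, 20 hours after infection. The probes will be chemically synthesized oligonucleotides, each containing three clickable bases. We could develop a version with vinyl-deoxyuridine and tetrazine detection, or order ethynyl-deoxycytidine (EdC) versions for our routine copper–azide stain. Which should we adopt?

**Review.** An artificial base used in a particular cell line raises the question of whether those cells can install it. If they can't, abundant DNA stays invisible. EdC fed to HEK293 cells fails to mark adenoviral DNA, probably for want of efficient phosphorylation, which is why feeding experiments use vinyl-deoxyuridine and an acridine orange–tetrazine.

Your cells have nothing to install. The synthesizer puts EdC into the probe, and base pairing brings it to the viral genome, so no cellular enzyme is involved. Developing new chemistry would gain you nothing here. Order the EdC oligonucleotides, use your routine azide stain, and include the customary uninfected coverslip for hybridization specificity.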